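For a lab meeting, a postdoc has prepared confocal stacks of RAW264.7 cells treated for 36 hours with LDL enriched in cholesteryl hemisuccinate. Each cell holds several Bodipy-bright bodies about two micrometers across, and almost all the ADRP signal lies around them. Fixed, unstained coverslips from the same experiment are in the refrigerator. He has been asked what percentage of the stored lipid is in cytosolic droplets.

**Question 1. Which step matters most?**

He should stain the spare coverslips for LAMP-2 together with Bodipy and ADRP, and examine the very bodies that carry rings. Under this treatment, ADRP can wrap lipid that other evidence locates in endolysosomes. Counting rings could give an answer near 100 percent when droplets hold only a minority. The bodies' large size hints at trapping but cannot settle it.

**Question 2. How does he get from the stain to a percentage?**

He needs matched 36-hour cultures with acetylated LDL, which makes genuine droplets, and native LDL, which gives the baseline. If these are missing, he repeats the experiment with them. All require serum, since native LDL loads heavily without it, and a viability check, since hemisuccinate can kill cells.

Working slice by slice, he plots intensity across each body and chooses a LAMP-2 threshold that the control droplets do not reach. A Bodipy peak flanked by LAMP-2 marks an endolysosome, with or without ADRP. Bodies with ADRP and no LAMP-2 ring are droplets.

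He then computes 100 × summed class volume ÷ total Bodipy volume in every cell. Double-positive and unresolved bodies get their own percentages and never join the droplet total.

**Question 3. What can he claim at the meeting?**

Without the new stain, he can show only "ADRP-decorated neutral lipid structures" of undetermined, though probably endolysosomal, location. That expectation is not borne out in every lab, and how often both markers share a structure has not been established, so he should check it.

Three further observations would support trapping. Electron microscopy would reveal dense contents within a bilayer instead of a monolayer. Mass spectrometry would show cholesteryl esters remaining linoleate-rich like the starting LDL, while the droplet control shifts toward oleate. The deposits would also outlast a 96-hour chase in particle-free medium.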